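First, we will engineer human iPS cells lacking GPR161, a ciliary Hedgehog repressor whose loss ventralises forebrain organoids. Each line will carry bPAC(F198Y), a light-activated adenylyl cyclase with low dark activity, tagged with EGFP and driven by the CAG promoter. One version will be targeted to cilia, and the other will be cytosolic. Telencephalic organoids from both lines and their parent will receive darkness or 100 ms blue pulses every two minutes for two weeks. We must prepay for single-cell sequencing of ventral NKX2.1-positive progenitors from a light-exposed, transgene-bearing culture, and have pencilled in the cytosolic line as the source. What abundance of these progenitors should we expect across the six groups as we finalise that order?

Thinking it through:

Losing GPR161 lowers the cAMP signal that lets PKA drive GLI repressor formation, so the knockout parent should be rich in NKX2.1 progenitors. Restoring ciliary cAMP should deplete them. The pencilled choice assumes that cAMP made in the cytosol stays irrelevant to this pathway for two weeks.

However, cAMP is small, and the ciliary base does not exclude it. Each flash leaves bPAC active for seconds to tens of seconds, and one flash every two minutes amounts to about ten thousand pulses. The cytosol is thousands of times larger than the cilium, so even a modest rise there could keep supplying both ciliary and basal-body PKA. Phosphodiesterases may preserve the separation during weak stimulation, but GLI repressor outlasts individual pulses, and fate decisions integrate its effects over days. I therefore see a substantial risk that the cytosolic line also loses ventral identity.

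Darkness may not be a true off state either. F198Y reduces basal activity, but CAG drives strong expression, and many slightly active enzymes could shift resting cAMP from the stem cell stage onward. The cytosolic version could be especially affected if it accumulates to higher levels. Transgene silencing or phosphodiesterase induction might preserve some ventral cells, but unpredictably, and silenced cells would be a poor sample for your purpose.

Light damage concerns me less, since the lamp is on for under a thousandth of the time and the illuminated parent controls for it.

My forecast is abundant NKX2.1 progenitors in the parent under both conditions, moderate to abundant numbers in the dark ciliary line, and few in the illuminated ciliary line. I expect the cytosolic line to be possibly reduced even in darkness and, more likely than not, sparse under light. I am confident about the parent and only moderately sure about the cytosolic groups. Neither illuminated transgenic culture is a dependable source, so hold the prepayment until a pilot of all six groups has counted cells positive for both NKX2.1 and EGFP.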